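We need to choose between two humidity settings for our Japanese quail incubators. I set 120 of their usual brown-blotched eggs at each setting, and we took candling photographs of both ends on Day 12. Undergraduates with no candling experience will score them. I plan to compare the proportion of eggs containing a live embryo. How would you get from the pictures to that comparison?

Most people would count eggs with visible veins, but blotches can obscure veins, making both settings look worse and muddying the comparison. Have students examine the air cell's outline at the blunt end instead. Count a clean outline as probably living and a fuzzy one as probably dead or infertile, setting poor images aside. Then compare living fractions among readable eggs. This sign is not well established across species, so first check it blind against Day 12 quail pictures of known status, and discard nothing without expert recandling.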